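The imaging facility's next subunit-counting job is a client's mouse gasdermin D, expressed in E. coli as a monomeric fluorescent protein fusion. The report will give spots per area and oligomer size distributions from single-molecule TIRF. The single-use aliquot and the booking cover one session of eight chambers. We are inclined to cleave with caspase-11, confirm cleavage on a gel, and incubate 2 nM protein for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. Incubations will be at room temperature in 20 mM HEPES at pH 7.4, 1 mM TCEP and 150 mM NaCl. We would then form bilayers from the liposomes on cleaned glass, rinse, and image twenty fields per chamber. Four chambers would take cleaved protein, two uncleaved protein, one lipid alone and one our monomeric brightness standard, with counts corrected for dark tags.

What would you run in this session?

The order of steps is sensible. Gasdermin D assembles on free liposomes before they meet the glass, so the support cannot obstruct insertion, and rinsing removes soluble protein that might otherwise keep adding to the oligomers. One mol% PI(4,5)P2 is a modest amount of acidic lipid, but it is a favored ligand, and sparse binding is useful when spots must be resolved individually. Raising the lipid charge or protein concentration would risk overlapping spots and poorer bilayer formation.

Sparse binding leaves little room for further loss, however, so would any chamber reveal a buffer additive working against you? None would, since every protein sample receives TCEP. Textbook chemistry gives little reason to distrust it, and the warning here is purely empirical. Around 2 nM, mouse gasdermin D can leave far fewer spots on bilayers when 1 mM TCEP, DTT or 2-mercaptoethanol is present. The mechanism is uncertain and laboratories have had mixed outcomes, so measure the effect in this session.

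I would use 20 mM HEPES at pH 7.4 with 150 mM NaCl and no reductant, after confirming that carryover from both stocks is negligible. Assign three chambers to cleaved protein in that buffer and two to the same digest with 1 mM TCEP. Keep one each for uncleaved protein, lipid alone and the brightness standard. Establish the densities with and without TCEP before interpreting brightness, and base the client's oligomer distribution on the reductant-free samples, provided they clearly exceed the controls.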